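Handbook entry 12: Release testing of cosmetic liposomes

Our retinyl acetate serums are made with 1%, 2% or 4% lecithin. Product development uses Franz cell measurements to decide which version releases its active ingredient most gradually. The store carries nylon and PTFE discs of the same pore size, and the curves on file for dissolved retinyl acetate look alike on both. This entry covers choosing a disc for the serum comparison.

Discs are usually approved when solution crosses much faster than product, but liposomes clinging to a disc can create that gap.

1. Run solution and every serum on both materials, especially the 4% serum, because interference may emerge only with abundant lipid.
2. Plot cumulative release per area against √time to obtain rate (slope) and lag (squared horizontal intercept). Between-disc rate ratios that shift with lecithin content reveal interference.
3. Assay ethanol extracts of used discs, because curves can hide retention.
4. Reject material combining slower release, longer lag and greater retention, because it imitates gradual delivery.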